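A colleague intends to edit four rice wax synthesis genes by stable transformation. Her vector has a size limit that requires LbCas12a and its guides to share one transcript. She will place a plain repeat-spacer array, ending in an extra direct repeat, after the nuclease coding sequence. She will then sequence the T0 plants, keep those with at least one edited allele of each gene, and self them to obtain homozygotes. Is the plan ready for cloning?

Yes, it is. Guide layout would deserve another look if the guides had a Pol II cassette to themselves. In that arrangement, a compact array with ribozymes only at the ends can edit rice poorly, and hammerhead and HDV ribozymes around each crRNA are the better starting point. Even there, labs report different outcomes, so one would compare the two using the same spacers.

Her guides, however, must ride on the nuclease transcript. In that setting, a plain array closed by an extra direct repeat performs about as well as versions with terminal or per-guide ribozymes. Adding them would use up scarce space with no expected gain.

She should plan for up to about half of her lines to carry edits at all four sites, a figure that includes monoallelic edits. Her selfing step already allows for those, provided she raises enough progeny and genotypes every target again. She should clone the plain array as drawn and proceed with the transformation.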